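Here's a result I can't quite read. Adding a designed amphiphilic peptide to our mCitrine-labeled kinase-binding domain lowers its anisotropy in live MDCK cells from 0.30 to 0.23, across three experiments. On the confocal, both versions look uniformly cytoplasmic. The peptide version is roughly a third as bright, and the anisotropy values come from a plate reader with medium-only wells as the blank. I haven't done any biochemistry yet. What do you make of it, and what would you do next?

My best guess is that the peptide forms oligomers too small for the confocal to resolve. Homo-FRET between neighboring mCitrines lowers anisotropy, and a drop of 0.07 is plausible for small assemblies, which would still look uniformly cytoplasmic. Short β-sheet tags such as Y15 seem to need oligomeric cargo to bridge their assemblies into puncta, so a monomeric fusion can cluster yet look diffuse. Extra flexibility or cleavage is a poor explanation, because even free mCitrine tumbles slowly relative to its fluorescence lifetime.

I wouldn't trust the number yet, though. Medium-only blanks leave in cellular autofluorescence and scatter, which make up about three times as much of your dimmer sample's signal. Scatter usually raises anisotropy, while autofluorescence can shift it either way, and either error would repeat across experiments.

First, repeat the measurement with untransfected MDCK cells at matched confluence as the blank, in clear buffer without serum or phenol red. Keep the gains fixed and subtract background from the parallel and perpendicular channels separately. Also titrate the peptide-free construct down to the same brightness. If it stays near 0.30, the peptide effect is real, whereas a slide toward 0.23 points to background. Aim for signal at least five times the cell blank, and sort brighter cells or use polarization microscopy if you can't get there. A tandem mCitrine dimer makes a useful positive control.

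If the difference survives, confirm homo-FRET by coexpressing an excess of a nonfluorescent version of the peptide fusion, which should bring anisotropy back toward 0.30. Progressive photobleaching on a polarization microscope should do the same, while leaving a monomer's value flat.

Then run an anti-GFP blot on soluble and pellet fractions. Homo-FRET itself doesn't reduce brightness, so the dimness needs its own explanation. Less protein suggests lower expression or faster turnover, while equal protein suggests poor maturation or quenching. Anisotropy alone won't give you a subunit count, so follow with fluorescence-detection size exclusion, or with fluorescence correlation spectroscopy in cells if the complexes fall apart on dilution.

If you need visible puncta and your peptide is Y15-like, try coexpressing a tetrameric scaffold carrying the same peptide.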